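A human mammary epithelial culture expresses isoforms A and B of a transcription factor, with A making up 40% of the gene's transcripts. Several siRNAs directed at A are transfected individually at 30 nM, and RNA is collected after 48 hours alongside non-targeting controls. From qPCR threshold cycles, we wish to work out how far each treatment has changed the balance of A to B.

An isoform that an siRNA does not match often changes nonetheless, reproducibly and in a direction particular to that siRNA. Each treatment therefore has two unknowns, the factor T multiplying A and the factor S multiplying B.

With doubling in each cycle, starting quantity is proportional to 2^(−Ct). Normalising to a reference gene and then to control gives each factor as 2^(−ΔΔCt) from its own assay.

The baseline amounts, 0.4 and 0.6, become 0.4T and 0.6S. Dividing the new ratio by the old leaves T/S, which equals T only when S = 1. For a hypothetical T of 0.2, S = 1.25 gives 0.16, whereas S = 0.8 gives 0.25. Ignoring B understates the first skew and exaggerates the second. Since B usually moves less than A, T/S generally stays below 1, approaching 1 when both fall equally.

Adding the amounts gives 0.4T + 0.6S, which a shared-region assay should approximate.

Neither this algebra nor the limited evidence fixes S. It must be measured for every siRNA, in three independent transfections, and judged against variation between independent controls.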